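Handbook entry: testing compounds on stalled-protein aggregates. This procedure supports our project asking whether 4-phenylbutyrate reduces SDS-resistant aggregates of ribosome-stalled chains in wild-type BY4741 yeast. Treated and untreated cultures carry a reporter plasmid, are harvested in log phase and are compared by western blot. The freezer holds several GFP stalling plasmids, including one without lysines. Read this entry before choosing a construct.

A lysine-free stalled chain can escape Ltn1 and acquire CAT tails without forming visible aggregates. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, may show none in plain extracts.

1. Use HA-tagged Protein A ZZ, because it stays abundant without lysines. Replace every lysine, including any in junctions, with arginine, using yeast-preferred codons to avoid extra stalls.
2. Append a hammerhead ribozyme and in-frame GFP without an intervening stop. Cleavage stalls ribosomes and leaves no poly(A) to encode lysines. Keep this pairing, since each part's contribution is unknown.
3. Build versions with and without lysines, each with and without a stop before the ribozyme. Compare the stop controls first, because a much weaker lysine-free band signals an unsuitable carrier.
4. Clear at about 1,000 g for five minutes, as 16,000 g pellets aggregates. Boil in SDS and blot the stack too.
5. Score the near-monomer tailed smear and slow aggregate smear separately, since tails do not prove aggregation. Deleting RQC2 should remove both.
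6. Confirm aggregates in untreated cells before dosing, or no reduction can be measured.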